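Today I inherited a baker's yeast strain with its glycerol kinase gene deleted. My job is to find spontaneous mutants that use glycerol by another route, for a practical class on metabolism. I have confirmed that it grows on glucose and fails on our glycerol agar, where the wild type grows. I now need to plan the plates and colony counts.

Normally I would spread lots of cells on our existing glycerol recipe, but that amount of glycerol suits cells with the native pathway. A stand-in enzyme could need far more, so useful mutants might never form colonies.

My first batch will therefore span several glycerol concentrations, from our usual level up to the most the wild type tolerates, with equal numbers of washed cells on each. Only after that will I consider plating more cells. I do not know that this yeast has a workable bypass, so any negative result will list the concentrations tried.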